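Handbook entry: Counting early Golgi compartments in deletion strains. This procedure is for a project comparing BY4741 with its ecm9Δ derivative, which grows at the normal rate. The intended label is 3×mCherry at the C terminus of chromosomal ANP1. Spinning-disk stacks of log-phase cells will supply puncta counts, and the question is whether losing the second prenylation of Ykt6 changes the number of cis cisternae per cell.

Expect difficulty making this strain, despite the mutant's healthy growth. Anp1 takes the tag in wild type but is hard to tag in ecm9Δ. So is Mnn9, on thinner evidence. Both observations rest on failed construction, and the cause is unknown.

1. Tag the candidate and SEC7 in both strains in parallel, before booking imaging time. Sec7 accepts this tag in the mutant, so it tests the transformation. It marks the late Golgi and cannot replace a cis marker.

2. Read the four outcomes together. If SEC7 also fails, troubleshoot the transformation. If only the candidate fails, and only in the mutant, try another marker or tag. Smaller tags are worth trying but are not known to work. Dissect tetrads before calling anything lethal, because missing transformants could reflect a technical problem.

3. Check the compartment of any replacement by colocalization with Anp1 in wild type. Yol107w is a starting point because it accepts C-terminal 3×EGFP in the mutant, but it is established for Golgi purification and not for cis imaging.

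4. Compare total and punctate fluorescence between strains at identical settings. Wild-type colocalization cannot reveal what the mutation does to a marker, and a dimmer or more dispersed signal makes counts unreliable. Even untagged Anp1 and Mnn9, like most Golgi glycosyltransferases, are reduced in Golgi purified from this mutant, though that evidence comes from one purification approach.

5. Repeat any apparent structural change with a second cis marker that is not a glycosyltransferase. These enzymes can fall together, so agreement between Anp1 and Mnn9 could simply mean less of both. Even unrelated proteins may depend on Golgi recycling, so treat agreement as support rather than proof.

Count only with a marker checked in both strains, and report a change in cisternae only when the second marker agrees.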